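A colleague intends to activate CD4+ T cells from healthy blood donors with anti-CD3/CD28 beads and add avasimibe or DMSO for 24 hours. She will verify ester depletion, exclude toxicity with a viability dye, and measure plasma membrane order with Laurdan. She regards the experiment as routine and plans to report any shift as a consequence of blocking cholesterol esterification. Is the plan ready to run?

The plan needs two more arms and two more lipid measurements. In these cells, a non-toxic dose of avasimibe also suppresses glucosylceramide synthase. By 24 hours she should expect much less hexosylceramide and more ceramide in the very membrane she is probing. Both of her checks could pass while sphingolipids drive the Laurdan shift.

She should split each donor's cells among DMSO, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT with no detectable suppression of the synthase here, and its dose should be non-toxic and deplete esters as far as avasimibe does. Eliglustat inhibits the synthase selectively. A match with PDMP would not suffice, since in some cell lines it also affects ceramide kinase and lysosomal cholesterol.

In each arm she should quantify plasma membrane hexosylceramide and ceramide, examining them individually and as a ratio divided by the donor's DMSO ratio. Her report should favour esterification if only pactimibe reproduces the shift with sphingolipids intact, favour the synthase if only eliglustat does, and allow for both pathways if both do.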